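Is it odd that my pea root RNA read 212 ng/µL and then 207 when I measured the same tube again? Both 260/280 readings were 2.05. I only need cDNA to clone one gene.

No, that's normal. The readings differ by about 2%, which is ordinary repeat measurement variation, and 2.05 is the ratio you'd expect for RNA.

Go ahead with the cDNA. About 4.8 µL gives you 1 µg for a standard 20 µL reaction with oligo(dT), and 1 to 2 µL of that is plenty for PCR with a proofreading polymerase.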